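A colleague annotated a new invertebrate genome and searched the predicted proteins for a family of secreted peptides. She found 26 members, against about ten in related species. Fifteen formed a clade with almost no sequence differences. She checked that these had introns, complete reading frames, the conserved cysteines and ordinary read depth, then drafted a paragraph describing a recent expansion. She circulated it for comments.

The count is premature, because we do not yet know what was copied. A large DNA virus integrated many times can contribute one host-like gene per insertion, complete with introns and motifs. Depth stays ordinary because every copy exists.

Align the flanks of the fifteen loci, and search them against endogenous virus and repeat sequences. If similarity runs through neighboring genes, collect genomic BLASTN matches and extend their consensus to both termini, aiming for three supporting loci throughout. This may take hundreds of kilobases. Search its proteins with profiles for viral polymerase, capsid and envelope genes.

Then make the decisive comparison. Map the consensus back, divide the nonoverlapping matched length by the consensus length, and check against half the number of element-host junctions. A value near fifteen would suggest one gene per element, but confirm that each gene lies inside one.

Report confirmed viral copies separately, leave ambiguous fragments unresolved, and screen the relatives likewise. Only the remaining loci, once checked for allelism, can support a host expansion.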